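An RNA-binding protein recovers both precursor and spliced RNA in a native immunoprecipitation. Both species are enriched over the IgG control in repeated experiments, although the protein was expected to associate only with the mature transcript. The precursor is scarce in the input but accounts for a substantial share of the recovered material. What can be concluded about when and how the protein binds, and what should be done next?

The protein probably associates with the precursor too, and may load before or during splicing. However, native immunoprecipitation cannot establish timing or direct contact. Binding after lysis or recovery of whole spliceosomes could give the same result, and the precursor's high relative enrichment may partly reflect greater accessibility.

First exclude genomic DNA with DNase and a no-RT control, then compare each species as a percentage of its own input. Test for reassociation by mixing in lysate from another species lacking the epitope and looking for its RNA.

Next, use UV crosslinking with stringent washes. Crosslinked fragments spanning exon-intron boundaries would support direct precursor binding. To establish timing, immunoprecipitate across an in vitro splicing time course, including a splice-site mutant and a cDNA-derived transcript to test whether splicing is required.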